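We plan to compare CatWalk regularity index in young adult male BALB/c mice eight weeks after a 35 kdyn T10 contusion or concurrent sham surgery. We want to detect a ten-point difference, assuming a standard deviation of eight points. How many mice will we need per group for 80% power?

A power calculation presumes that the score can respond in your particular stock. If a line's inherited traits have already spoiled it, further damage may barely register. That probably happens in A/J mice, whose uninjured regularity is near 50% and whose deficit is better sought in girdle and four-paw support.

Such masking needs a poor starting score. Yours are BALB/c, whose shams reach roughly 80–90%, and in which regularity does detect this injury at this time point.

Keep your outcome and use the ordinary formula. At two-sided α = 0.05, each group needs about 16 × (8/10)², which rounds up to eleven mice. Average at least three uninterrupted crossings for each, and compare with your shams as planned.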